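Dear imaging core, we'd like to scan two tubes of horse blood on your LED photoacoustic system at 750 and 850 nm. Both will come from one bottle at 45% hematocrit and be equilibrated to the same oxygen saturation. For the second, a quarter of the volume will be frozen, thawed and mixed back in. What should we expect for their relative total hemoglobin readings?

Oxygenation differences would be most people's concern, but you are matching saturation.

What differs is where the absorber sits: enclosed in particles in one tube, partly dissolved in the other. Equal amounts in those two states can give unequal signals, perhaps because the particles scatter light and so influence where it is absorbed.

Freezing will burst most cells in the treated portion. We therefore suspect that your second tube will read lower, wrongly suggesting that hemoglobin disappeared.

In concentrated human blood, apparent total hemoglobin follows the intact-cell fraction even when the true total is unchanged. That would put your second tube near three quarters of the first, but the figure comes from limited evidence on another species and instrument. Please bring additional mixtures containing 10, 20 and 30% lysate, with spun hematocrits and independent hemoglobin assays. We will scan them in one position. If the effect carries over, readings should fall with hematocrit while the assays stay level.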